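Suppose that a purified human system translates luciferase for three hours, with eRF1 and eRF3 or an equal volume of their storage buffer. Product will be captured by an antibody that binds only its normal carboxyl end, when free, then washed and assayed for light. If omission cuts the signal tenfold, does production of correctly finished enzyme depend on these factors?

Most readers would first suspect altered salt or glycerol, but the matched buffer excludes that.

The subtler issue is that one mechanism is removed and only final output is measured. Such tests understate dependence when a second mechanism makes something the assay also counts. In unfractionated reactions, luciferase activity can stay nearly intact without release factors, apparently because readthrough produces longer, active enzyme. This varies between laboratories, and anyone assaying total activity should check a gel for RNase-resistant extensions.

Here, however, there is no second source of signal. An extended chain lacks the free end that the antibody requires, and is washed away. The ordinary reading therefore stands. Subtract the no-message blank, express the omission signal relative to the complete reaction, and conclude that about nine tenths of the correctly finished, active enzyme depends on adding release factors.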